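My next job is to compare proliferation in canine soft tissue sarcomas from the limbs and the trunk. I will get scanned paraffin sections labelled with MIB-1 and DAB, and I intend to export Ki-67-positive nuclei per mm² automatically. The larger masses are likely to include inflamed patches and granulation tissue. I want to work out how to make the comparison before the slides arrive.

These numbers arise when software finds a nucleus and tests its brownness, without asking what cell it belongs to. In canine mast cell tumours, some leukocytes and reactive stromal cells stain and get counted. My sarcomas could behave likewise, and dividing by area would leave those cells in.

I will outline tumour without ulcers, adnexa, larger vessels or lymphoid follicles. On a few inflamed slides, I will then identify about 100 software positives by morphology and note their darkness, starting with strong defined as central DAB below 70 on a scale from 0 (darkest) to 255.

If nearly all are tumour cells, the ordinary count stays. If many are other cells but these are rarely strong, I will try adding strong nuclei per mm², an unproven fix. If they are often strong, or I cannot tell fibroblasts from sarcoma, I will try double labelling with a suitable tumour marker.

Without that marker, I will flag cases with abundant reactive stroma or inflammatory cells above 10% of tumour cells as unreliable. I will report the site comparison both with and without the inflamed cases.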